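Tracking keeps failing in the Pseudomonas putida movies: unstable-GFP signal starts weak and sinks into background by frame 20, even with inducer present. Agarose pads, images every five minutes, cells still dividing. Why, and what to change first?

My best bet is photobleaching of a signal that degradation already keeps low. First, segment and track on phase contrast and use GFP only for measurement, so tracking survives dim frames. Keep phase at five minutes or go to two or three, and take GFP every 15 minutes with lower power and 2×2 binning.

To find the cause, run one pad and, at frame 20, compare your movie field with fields that have never been illuminated. If those are bright, it's bleaching, and the lower dose should help.

If they're dim too, compare the pad's edge with its centre. A brighter edge suggests oxygen limitation, since P. putida consumes oxygen quickly and GFP needs it to mature. Seed fewer cells and use small pads with an air space around them.

Uniform dimming points to falling expression. Check that the inducer is cast into the pad at full concentration and isn't something your strain metabolises, and preculture in the same medium and inducer so cells start at steady state. If the background is rising instead, suspect pyoverdine and add iron to the medium.

Should the signal remain marginal, use a stronger ribosome binding site or a milder tag, such as ASV in place of LAA or AAV. A constitutive red marker makes a good tracking channel if you lack phase.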